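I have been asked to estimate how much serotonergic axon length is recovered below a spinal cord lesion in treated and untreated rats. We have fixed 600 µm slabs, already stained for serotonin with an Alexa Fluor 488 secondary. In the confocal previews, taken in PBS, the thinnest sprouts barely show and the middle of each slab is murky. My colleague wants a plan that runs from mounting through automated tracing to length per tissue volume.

The tracer will drop any sprout that sinks into the background, so my length estimates depend on the mountant. Standard RIMS would improve transparency, but its 80-88% iohexol (Histodenz) dims xanthene dyes such as Alexa Fluor 488. Dimming rises with concentration, so I want less iohexol, with other solutes supplying the refractive index.

OPTIClear does that. For 10 mL, I will dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water, adjust to pH 7-8 with HCl, and top up. Washed slabs get six hours of rocking at 37 °C in at least three tissue volumes, followed by prompt imaging in that same liquid.

Some dimming will remain, and the evidence comes mainly from dye tests and human brain. I will therefore image spare slabs in PBS and again in either OPTIClear or RIMS, with settings fixed, and take the brightest medium that shows sprouts at full depth. Both groups get identical immersion times. Only then will I set a tracing threshold, sum the lengths and divide by imaged volume.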